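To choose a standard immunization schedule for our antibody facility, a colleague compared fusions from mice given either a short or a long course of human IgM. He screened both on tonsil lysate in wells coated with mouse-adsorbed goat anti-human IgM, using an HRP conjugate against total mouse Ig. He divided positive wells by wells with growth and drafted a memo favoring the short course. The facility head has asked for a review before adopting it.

Recount both fusions with protein G-HRP on plates coated with F(ab')2 anti-human IgM before choosing a schedule. Protein G detects mouse IgG without detecting mouse or human IgM. The fragment coat is essential because protein G also binds whole goat IgG.

The present counts may include every IgM-secreting well. Anti-human IgM serum can retain antibodies to mouse μ chains after adsorption, probably because the adsorbent contains little IgM, and a total Ig conjugate detects whatever they catch. Short immunizations tend to yield a larger share of IgM hybridomas, so the error could favor exactly the schedule that the memo recommends.

Begin by validating the plates. Run irrelevant mouse IgM and IgG at concentrations typical of supernatants, omitting the lysate from some wells and the coat from others. If the IgM gives a coat-dependent signal without lysate, the serum is capturing it. Documentation of this effect is sparse and lots vary, so its size here has to be measured. In the protein G format, require a background reading from that IgM and a clear signal from an established mouse IgG against human IgM.

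Next, test the supernatants from both fusions with both detectors. Isotype all hits and retest them with lysate left out. Count a well as an IgG candidate when both detectors see it and the signal depends on lysate. Keep lysate-dependent IgGs seen only by anti-mouse Ig too, as protein G is the less sensitive reagent. If the facility values IgM clones, tally them separately on directly coated antigen, because the sandwich cannot establish their specificity.

Finally, check the candidates against purified IgM and against cells with and without IgM, to exclude antibodies to co-captured tonsil proteins. Divide confirmed wells by wells with growth for each mouse, and rewrite the memo from those figures.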